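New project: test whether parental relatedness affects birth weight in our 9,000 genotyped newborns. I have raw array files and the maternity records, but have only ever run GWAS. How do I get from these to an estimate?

Estimate each baby's F_ROH, the fraction of the genome in runs of homozygosity, and regress birth weight on it. It reflects parental relatedness without needing the parents' genotypes.

Call genotypes in GenomeStudio or Axiom Analysis Suite, export to PLINK and do your usual QC, keeping autosomal SNPs with call rate above 98% and MAF above 5%. Don't remove babies for low heterozygosity alone, as they may be your most informative, and don't impute or LD prune.

In PLINK 1.9, run --homozyg with --homozyg-snp 50, --homozyg-kb 1500, --homozyg-density 50 and --homozyg-gap 1000. Divide the KB column of the .hom.indiv file by about 2,800,000. Children of first cousins should average roughly 0.0625, which you can check against any recorded consanguinity.

Prefer this to the --het or --ibc coefficients. Harmful recessive variants appear mostly rare, so chance homozygosity at common SNPs adds noise and shrinks those slopes, especially in outbred cohorts. This may not hold everywhere, so also fit F_ROH together with Fhat3 from --ibc and check which carries any effect.

Join the maternity records by ID, checking recorded against genetic sex, and keep live singletons. Adjust for sex, parity, maternal age, smoking, deprivation, batch and 10 PCs, using a mixed model for relatives. Fit with and without gestational age, which may mediate the effect, and analyse ancestry groups separately, since consanguinity tracks community and environment.

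Multiply the F_ROH slope and its confidence limits by 0.0625 to report grams for first-cousin parentage. Look at the spread of F_ROH early, because with few related parents even 9,000 babies will give a wide interval, and you may need to pool cohorts.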